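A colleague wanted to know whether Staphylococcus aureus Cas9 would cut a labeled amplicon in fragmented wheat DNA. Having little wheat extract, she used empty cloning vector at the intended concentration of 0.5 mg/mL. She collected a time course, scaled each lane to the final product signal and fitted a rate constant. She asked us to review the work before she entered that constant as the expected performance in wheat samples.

Equal masses of different DNAs need not inhibit Cas9 equally. With the Streptococcus pyogenes enzyme, replacing concentrated plasmid with sheared genomic DNA can leave the fast rate similar while most of the target goes uncut. PAM-relaxed variants may show no cleavage at all. Her vector therefore cannot stand in for wheat, and scaling to the last lane would conceal lost yield even with the right DNA.

She should spend her extract on small reactions, testing wheat and vector separately at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL. Each background should be mixed with the amplicon before ribonucleoprotein is added, and aliquots taken from seconds through two hours.

For every lane, she should divide product by total target signal. She can then fit Y = A(1 − exp(−kt)) with A free, adding a second phase if it is well defined. The record needs both A and k at each dose.

Whether her nuclease and wheat DNA behave this way is uncertain. Comparing the two dilution series will tell her.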